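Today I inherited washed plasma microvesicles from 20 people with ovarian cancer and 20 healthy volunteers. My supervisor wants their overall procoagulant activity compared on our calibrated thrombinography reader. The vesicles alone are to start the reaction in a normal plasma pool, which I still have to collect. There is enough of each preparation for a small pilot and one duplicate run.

A hasty run would overstate the volunteers' peaks and leave many without an endogenous thrombin potential. Tissue factor pathway inhibitor (TFPI) holds weak vesicles back, so their curves repeat badly and often remain unfinished, missing the alpha-2-macroglobulin correction. Leaving out corn trypsin inhibitor and phospholipid is necessary, but I must also block TFPI.

I will draw the pool into low-contact-activation Sarstedt Monovette 0.106 M citrate tubes, discard the first tube, and spin twice at 2,000 g for 15 minutes before freezing. On the day, the plasma gets inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrated from a starting point of 100 µg/mL.

Each well takes 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Calibrators get the same plasma. After warming for 10 minutes, I will add calcium and substrate and read for 90 minutes.

The evidence for this is modest, especially on tubes, so my pilot must show flat treated blanks and finished volunteer curves. Then I can compare the groups by peak.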